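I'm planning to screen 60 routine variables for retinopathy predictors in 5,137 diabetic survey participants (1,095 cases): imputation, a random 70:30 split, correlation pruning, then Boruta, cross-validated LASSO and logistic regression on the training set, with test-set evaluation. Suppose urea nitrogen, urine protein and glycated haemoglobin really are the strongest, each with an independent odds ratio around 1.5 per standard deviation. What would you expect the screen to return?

Boruta keeps variables that repeatedly beat shuffled copies in a random forest, LASSO keeps those that earn their penalty in prediction, and logistic regression estimates the adjusted effects of the survivors. All three depend on signal relative to noise, so let me start there. You'll train on about 3,600 people with roughly 770 cases, giving a standard error of around 0.04 to 0.05 for a standardised coefficient. An odds ratio of 1.5 is a coefficient of 0.41, some eight to ten standard errors from zero. The best of 60 pure noise variables would typically reach only two or three.

Could pruning discard a true predictor in favour of a relative, such as creatinine for urea nitrogen or glucose for glycated haemoglobin? The pair would have to exceed your cutoff, and the weaker member would have to be the one kept. These pairs usually correlate at roughly 0.6 to 0.8, so a cutoff of 0.8 to 0.9 will generally leave them alone. When both go forward, you have ample data to tell which carries the independent effect.

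So I'd expect urea nitrogen, urine protein and glycated haemoglobin all to be confirmed by Boruta, retained by LASSO and placed at or near the top of the final model. Their odds ratios should come out near 1.5, with 95% intervals of roughly 1.35 to 1.65. A few weaker or correlated variables will probably come along, especially with the minimum-error LASSO penalty. Those extras, and the order of the top three, may change with the split.

The test set, with about 330 cases, should give an AUC of roughly 0.70 from those three, give or take 0.03, and somewhat more if other variables add real information. That should be close to the logistic model's training performance.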